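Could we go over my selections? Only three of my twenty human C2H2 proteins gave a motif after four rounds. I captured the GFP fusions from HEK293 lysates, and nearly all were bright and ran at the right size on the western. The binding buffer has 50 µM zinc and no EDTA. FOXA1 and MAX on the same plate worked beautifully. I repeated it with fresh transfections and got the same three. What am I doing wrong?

Probably nothing in your technique, but I'd switch to wheat germ extract. Three of twenty is plausible for C2H2 proteins from HEK293 lysate, particularly with many KRAB proteins. Your controls and repeat show that the assay works, so I'd stop repeating it unchanged and consider these causes, likeliest first.

1. The fingers may be inactive in lysate, since fluorescence and a correct band only show expression. Wheat germ tends to yield motifs more often for this family, possibly because it lacks competing human chromatin and partners. Use an SP6 vector with N-terminal eGFP and 5 µl of coupled transcription-translation reaction per selection per round. The gain is uncertain, so first run several failures and your three successes from both sources. Make sure the lysis and wash buffers also contain zinc, fresh 1 mM DTT and no EDTA, and try the isolated array.
2. The sites may be too long or weakly bound to emerge. Look for partial motifs rising across rounds, guided by predictions from the fingers. Then try a 40-base random region, less competitor, 50 mM salt and gentler washes, or overlapping constructs of four to six fingers.
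3. Some may need methylated DNA or a partner, or may not bind specific DNA at all. For suspected methyl readers, treat the library with M.SssI before every round. Put proteins with only one or two scattered fingers last.

The quickest test is to take a few failures with published ChIP-seq peaks and compare bead pull-down of peak fragments against control DNA. Specific binding points to the library or stringency, while none points to the protein or a missing requirement. For those that still resist, use ChIP-seq with the GFP fusions you already have.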